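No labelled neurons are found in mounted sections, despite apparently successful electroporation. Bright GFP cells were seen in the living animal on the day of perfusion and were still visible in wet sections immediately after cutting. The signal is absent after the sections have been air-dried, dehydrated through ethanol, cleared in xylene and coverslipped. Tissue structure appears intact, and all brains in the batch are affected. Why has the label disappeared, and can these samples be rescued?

The dehydration and clearing have almost certainly quenched the GFP. Its fluorescence depends on a properly folded, hydrated protein, and drying, ethanol and xylene destroy that. The signal in wet sections shows that electroporation, expression and fixation all worked.

There is a good chance of rescue, because the fixed protein should still be there and antibodies can recognise it when it no longer glows. Try this on a slide or two first, ideally ones known to have contained a cell:

- Soak in xylene until the coverslip slides off unaided, which can take hours to days, then use fresh xylene to remove the remaining resin.
- Rehydrate through 100%, 95%, 70% and 50% ethanol, about five minutes each, into PBS. Some fluorescence may return, but don't count on it.
- Block for an hour in 5% normal serum with 0.3% Triton X-100 in PBS.
- Incubate in polyclonal anti-GFP at about 1:500 to 1:1000 for two to three nights at 4°C in a humid chamber. Mounted sections stain slowly because antibody enters from only one face.
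- Wash, apply a fluorescent secondary at 1:500 for several hours or overnight, wash again and coverslip in aqueous mountant.

Include known GFP-positive tissue as a control, preferably both untreated and put through the same solvents. If only the untreated tissue stains, try antigen retrieval in pH 6 citrate at about 80°C for 20 to 30 minutes, watching for sections lifting. If staining is weak or autofluorescence is high, quench endogenous peroxidase and switch to a biotinylated secondary with ABC and DAB. Somata and main dendrites are likelier to be recovered than fine axons, and drying will have shrunk the tissue, so treat depth measurements cautiously.

For the next batch, coverslip straight from PBS in an aqueous antifade mountant and store the slides cold and dark. If you need permanent cleared slides, develop the GFP with DAB before dehydrating.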